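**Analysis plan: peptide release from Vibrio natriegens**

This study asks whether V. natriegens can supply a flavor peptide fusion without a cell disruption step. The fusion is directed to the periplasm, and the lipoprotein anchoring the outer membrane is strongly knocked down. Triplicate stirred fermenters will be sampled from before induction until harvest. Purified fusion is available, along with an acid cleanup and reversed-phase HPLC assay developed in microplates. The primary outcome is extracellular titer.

Titer will come from whole, unfiltered supernatant heated in SDS buffer and run on Coomassie-stained Tricine gels with purified standards. Within the linear range, intact-band micrograms divided by microliters of original supernatant gives g/L.

In strongly Lpp-depleted E. coli reactors, acid cleanup with HPLC can miss nearly everything, probably because membrane vesicles enclose the peptide. Clean spikes and microplate performance cannot exclude this. Whether V. natriegens behaves similarly is unknown, so HPLC will be adopted only if it matches the gel within replicate error on early, middle and late fermenter samples.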